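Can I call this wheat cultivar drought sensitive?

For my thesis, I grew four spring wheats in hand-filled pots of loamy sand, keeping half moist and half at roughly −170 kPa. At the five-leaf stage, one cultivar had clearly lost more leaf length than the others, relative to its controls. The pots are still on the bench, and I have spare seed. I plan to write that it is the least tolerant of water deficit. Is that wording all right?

Best answer: For now, write "sensitive to moderate soil drying, possibly through hardening", and say that sensitivity to water deficit is unproven. Even loosely filled loamy sand can strengthen from around 0.3 to 1 MPa by −200 kPa. At 0.75 MPa, expect fully watered wheat to lose a tenth to a fifth of its leaf length, so you may have ranked responses to root impedance.

Push a 2 mm, 30° cone penetrometer into both sets of pots before rewatering. Then compare root diameters at equal nitrate supply. Thicker roots in dry pots suggest impedance, since water stress alone usually leaves them unchanged or thinner.

Your spare seed allows the most useful test. Sow it in sand columns standing in nutrient solution, with the water table 30 cm down. Put 17 kg on a 14 cm surface disc, giving controls foam dummies, for roughly 0.75 versus 0.2 MPa. If stressed-to-control leaf ratios and rankings resemble those from your pots, impedance is the likely cause. That evidence is indirect, and it says nothing about yield.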